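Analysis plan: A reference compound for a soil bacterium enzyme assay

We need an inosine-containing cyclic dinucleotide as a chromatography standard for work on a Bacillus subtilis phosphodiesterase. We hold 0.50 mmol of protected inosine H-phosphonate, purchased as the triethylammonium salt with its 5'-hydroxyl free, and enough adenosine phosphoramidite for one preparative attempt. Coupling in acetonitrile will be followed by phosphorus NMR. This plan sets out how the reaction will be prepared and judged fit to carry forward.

The main requirement is that the H-phosphonate be dissolved before any amidite is used. Triethylammonium salts of this kind can be nearly insoluble in acetonitrile, so simply adding activator could waste our only attempt. Neither a larger charge of pyridinium trifluoroacetate nor a change to ethylthiotetrazole corrects poor solubility. We will therefore apply the dichloroacetic acid and pyridine treatment normally used for detritylation, although there is no trityl to remove.

After confirming acid tolerance on a trace of material, we will dissolve the salt in 6 mL of dichloromethane. We will add 90 µL of water and 6 mL of 6% dichloroacetic acid in dichloromethane, stir for 10 minutes, and add 0.73 mL of pyridine, about two equivalents per acid. The mixture will be concentrated and dried by three co-evaporations with anhydrous acetonitrile.

There will be no extraction or chromatography. These could regenerate the triethylammonium salt or remove pyridinium dichloroacetate, which is thought to promote the coupling.

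The first acceptance criterion is complete dissolution in about 1.25 mL of anhydrous acetonitrile. If solid persists, the amidite will stay sealed while we work on solubility. Pyridine and dichloromethane are unproven as co-solvents and would need separate testing.

Once the solution is clear, we will add 0.65 mmol of amidite in acetonitrile to a total of about 5 mL and stir at room temperature for 10 minutes without further activator.

The second criterion is a phosphorus spectrum showing both a phosphite triester near 140 ppm and retained H-phosphonate near 0–6 ppm. A passing batch will be oxidized for 30 minutes with 1.5 mmol of tert-butyl hydroperoxide before the standard quench, detritylation and cyclization.

The treatment rests on slender evidence, and its benefit for inosine is unknown. We will record solubility before and after it and assume no particular yield.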